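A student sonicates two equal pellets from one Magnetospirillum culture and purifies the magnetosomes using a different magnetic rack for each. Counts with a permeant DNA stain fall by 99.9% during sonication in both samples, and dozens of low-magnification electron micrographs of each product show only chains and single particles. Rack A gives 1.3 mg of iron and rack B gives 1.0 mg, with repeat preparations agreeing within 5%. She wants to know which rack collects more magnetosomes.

Total iron includes both free magnetosomes and any whole cells purified with them, and magnetite may account for just 25–45% of a whole cell's iron.

**Question 1. When does this distort a yield comparison?**

It does so when an appreciable share of cells escapes lysis. Being magnetic, they can persist through washes and a 60% sucrose cushion. If a tenth stay intact and are recovered as efficiently as free particles, the calculated overestimate is about 25–45%, enough to favor the poorer extraction.

**Question 2. Could that explain this student's result?**

No, because only one cell in a thousand remained intact, and neither product shows any. The fractional excess is k × u / [f × (1 − u)], where u is the unlysed fraction, k is relative cell recovery, and f is magnetite's share of cellular iron. With u = 0.001, even k = 1 and f = 0.25 give only 0.4%.

**Question 3. What should she conclude?**

She should read iron as magnetosome mass in the usual way. Rack A collects about 30% more, well beyond the variation between repeats, and no correction or further disruption is needed.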